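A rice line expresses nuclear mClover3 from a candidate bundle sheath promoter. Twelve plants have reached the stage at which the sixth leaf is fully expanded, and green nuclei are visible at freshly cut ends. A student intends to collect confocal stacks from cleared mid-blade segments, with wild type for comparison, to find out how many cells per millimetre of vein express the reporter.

Scrape the upper surface, then fix for three hours under cycled vacuum in 4% formaldehyde plus 0.1% Silwet L-77 before using ClearSee.

To see why, let a nucleus start with brightness B and retain fraction f. It is counted only when fB exceeds threshold T, so B must exceed T/f. As f falls, dim nuclei disappear first, however transparent the leaf.

Protein and fixation together determine f. Ninety minutes without scraping serves mTurquoise2, mKOκ and tdTomato but fails mClover3, while neither scraping nor overnight fixation rescues mNeonGreen. Because f is unknown, compare shallow nuclei in living and cleared pieces.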